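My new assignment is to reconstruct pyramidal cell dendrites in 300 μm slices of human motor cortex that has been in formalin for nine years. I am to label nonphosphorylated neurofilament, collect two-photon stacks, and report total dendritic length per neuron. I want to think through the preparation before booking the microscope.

A dendrite entering unstained tissue would look as though it ended. In thinner sections of long-fixed human brain, some antibodies label only superficially after one incubation, and renewing the primary extends labeling inward. That is established only up to 100 μm, so my slices need a pilot.

On spares, I'll compare one against three 72-hour rounds of fresh antibody at standard dilution, followed by secondary, with a no-primary control. I'll image surface and core, matching settings between slices. If three rounds reveal dendrites throughout, I'll use them. If the core stays dark, I'll switch to thinner serial sections.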